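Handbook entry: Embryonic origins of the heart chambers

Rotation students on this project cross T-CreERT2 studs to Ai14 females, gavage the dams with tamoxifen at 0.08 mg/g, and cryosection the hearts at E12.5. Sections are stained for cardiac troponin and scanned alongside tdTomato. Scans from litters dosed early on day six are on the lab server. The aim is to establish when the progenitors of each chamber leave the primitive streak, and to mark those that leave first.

1. Mate for two hours (E0) and stage parallel litters, because littermates develop unevenly.
2. Compare nuclear oestrogen receptor staining across stages, processed and imaged together. T is weaker early, which probably explains why early doses cover atria about three times as completely as the earlier-departing ventricles.
3. Check onset by nuclear Cre and recombination PCR, and minimum persistence by dosing before T appears. Activity lasts a day or more, spanning both cohorts. Expect only sparse label from E5 dosing, without proven selectivity.
4. **Assign order by delaying the dose across litters.** Chambers that lose label first came from cells that left first. Include E7 plus 7 hours, which should largely spare ventricles, and E7 plus 11 hours. These times rest on limited evidence, so confirm them locally.
5. Divide red myocardial area by total myocardial area per chamber, comparing within hearts. Low coverage alone may just mean inefficient recombination.
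6. To mark ventricular progenitors directly, induce Foxa2-CreERT2 at E6 plus 21 hours, because atrial progenitors lack it. Expect roughly one-tenth coverage, some blank hearts, and outflow, endodermal and axial label. Confirm atrial sparing at E12.5.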